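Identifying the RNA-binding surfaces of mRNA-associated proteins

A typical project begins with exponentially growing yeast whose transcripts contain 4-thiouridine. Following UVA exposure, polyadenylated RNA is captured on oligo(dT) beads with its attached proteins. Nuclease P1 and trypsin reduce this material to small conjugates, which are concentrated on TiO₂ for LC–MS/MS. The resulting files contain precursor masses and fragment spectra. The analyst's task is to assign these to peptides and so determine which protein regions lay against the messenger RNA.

The choice that matters most is the inclusion of a diphosphate adduct. Reasoning from the 5′-monophosphate products of P1 gives a shift of +306.0253 Da after H₂S elimination. In practice, the leading species may be one HPO₃ heavier, at +385.9916 Da. Its spectra go unassigned or misassigned unless that shift is offered, even when dinucleotides are searched.

Begin with both masses. Explore dinucleotides and sulfur-retaining forms in a preliminary search, keeping only well-supported additions. Define the adducts as cleavable, accept linkage at any residue, permit at least two missed cleavages and filter to a 1% false discovery rate. Omit protein phosphorylation.

Precursor mass cannot reveal where the second phosphate lies. Examine fragment ions for unphosphorylated serine, threonine and tyrosine, and process a matched sample with lambda protein phosphatase. When ordinary phosphopeptides, counted separately, are depleted but the diphosphate stays dominant, the phosphate can be attributed to the nucleotide for the class as a whole.

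The generality of this pattern is uncertain. Record the adduct distribution for each preparation, especially after changing the nuclease or enrichment.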